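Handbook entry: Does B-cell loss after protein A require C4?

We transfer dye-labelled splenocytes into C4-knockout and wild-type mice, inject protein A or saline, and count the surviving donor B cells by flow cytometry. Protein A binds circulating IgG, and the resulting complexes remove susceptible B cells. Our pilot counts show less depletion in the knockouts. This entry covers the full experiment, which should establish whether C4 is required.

A hasty reading would credit C4 with a gap that could come entirely from the recipients' antibodies. Lifelong loss of an immune gene can alter IgG, so the same dose may form poorer complexes in knockouts. Matching total IgG is insufficient, because subclasses range from ineffective to fully effective. Step 3 is therefore the decisive one.

1. Set up eight groups, crossing genotype, protein A or saline, and added IgG or none. If mice are scarce, keep the four supplemented groups, since they test the requirement.
2. Pre-bleed for total IgG and subclasses to document starting differences.
3. Give every supplemented mouse, including saline controls, 1 mg of polyclonal human IgG intraperitoneally 24 hours before transfer. Use one batch so that both genotypes have the same material for forming complexes. Do not substitute monoclonals, which can cause fatal reactions on challenge.
4. Transfer labelled cells from one donor pool, ideally with distinguishable target and non-target B cells to reveal nonspecific loss. Challenge four hours later.
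5. Harvest at 72 hours, because earlier counts can confuse slow deletion with reduced deletion. Measure serum IgG to confirm delivery.
6. Within each genotype and IgG condition, calculate depletion as 1 − (treated target recovery / mean saline recovery). Report the genotype gap with a confidence interval, and compare saline groups to check that IgG alone removes no cells.
7. Cross-check with a downstream knockout, such as C3, and with acute complement depletion in wild-types, which avoids developmental differences.

If the gap closes, write "C4 is not required under these conditions". If it persists, a direct role becomes more plausible. Without supplemented groups, report only lower depletion in the knockout strain.

Rescue alone does not prove that the knockouts' antibodies were abnormal. The evidence behind this procedure is limited, and added IgG could hide a modest contribution, so repeat at a submaximal protein A dose if partial effects matter.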